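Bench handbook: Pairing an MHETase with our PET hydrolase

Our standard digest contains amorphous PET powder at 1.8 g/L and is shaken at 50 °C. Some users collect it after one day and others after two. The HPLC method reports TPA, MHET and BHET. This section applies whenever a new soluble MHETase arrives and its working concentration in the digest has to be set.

1. Keep PET hydrolase constant and add 0, 1/6, 1/3, 1/2 and 1 molar equivalent of MHETase, since even small additions can slow depolymerization.
2. Sample at 12, 24, 36 and 48 hours, because relief from MHET inhibition comes late.
3. Divide total product moles by the zero-addition total at each time, since purer TPA can mask lost conversion.
4. Pick the highest ratio separately for each collection time. Zero may win at 24 hours and an intermediate dose at 48.
5. Confirm with another series, because results differ among labs.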